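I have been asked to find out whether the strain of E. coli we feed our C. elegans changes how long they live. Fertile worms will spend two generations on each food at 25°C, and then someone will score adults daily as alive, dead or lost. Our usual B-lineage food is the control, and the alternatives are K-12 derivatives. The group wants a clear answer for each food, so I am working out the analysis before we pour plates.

What stands out is diet at 25°C. There, food mostly changes mortality before about adult day 10, and survival curves later converge or cross. Logrank weights all death times equally, so late deaths could hide a gain of around 15% in mean lifespan.

I will therefore prespecify the early-weighted generalized Wilcoxon test. With foods run in parallel in independent trials, each comparison with the control is:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`

I will correct for multiple comparisons and report logrank (`rho = 0`) too, without switching to whichever looks better. For effect size, I need the difference in Kaplan-Meier means with its confidence interval, plus the age at 75% mortality. Neither a logrank p-value nor a hazard ratio bounds that difference.

The timing evidence comes from one laboratory, so I will plot trial-averaged daily mortality, −ln(1 − deaths/number at risk), on a log scale. If an early gap closes in trial after trial, I can claim reduced early mortality, though not slower aging.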